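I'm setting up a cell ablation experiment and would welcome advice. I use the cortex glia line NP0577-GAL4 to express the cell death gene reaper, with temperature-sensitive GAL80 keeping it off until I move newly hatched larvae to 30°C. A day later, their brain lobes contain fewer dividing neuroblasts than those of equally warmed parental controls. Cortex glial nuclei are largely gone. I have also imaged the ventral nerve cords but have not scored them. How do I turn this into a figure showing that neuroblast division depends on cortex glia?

Start by establishing which cells you are telling to die. Around a day after hatching, NP0577-GAL4 labels all cortex glia in the brain, but it labels some other glia too. The disappearance of cortex glia shows that you hit your target, while leaving open whether another loss caused the division defect. Parental controls or a second death gene would not resolve that. The expression pattern is only thinly documented, and your temperature shift may alter it.

1. Replace reaper with UAS-histone-RFP, keeping GAL80, the food and the shift schedule the same. Use these intact animals for mapping, because ablated cells cannot be counted. Fix some partway through the shift and others at your endpoint.
2. Stain for Repo and collect stacks through whole hemispheres.
3. Turn off the RFP channel and classify every Repo-positive nucleus by morphology and location. Subperineurial glia sit at the surface, cortex glia lie among neuroblasts and neuronal cell bodies, and neuropil glia border the neuropil.
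4. Check your totals. A day-old hemisphere should have roughly 100 glia, with just under 20 cortex and about 35 neuropil glia, although warmer rearing may shift these numbers.
5. Turn RFP back on. For each subtype, coverage equals its labeled nuclei divided by all its nuclei. Specificity equals labeled cortex nuclei divided by all labeled nuclei. Complete coverage can coexist with poor specificity.
6. Repeat the scoring separately for the nerve cord, where both expression and requirements may differ.
7. Put these counts in the figure. State that ablating NP0577-GAL4-expressing cells reduces division, and name each substantially labeled subtype.
8. To single out cortex glia, protect the other populations with a verified GAL80 that stays active at 30°C, or use a more selective driver mapped in the same way.

If the defect remains when the other glia survive, you have support for a cortex glial requirement.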